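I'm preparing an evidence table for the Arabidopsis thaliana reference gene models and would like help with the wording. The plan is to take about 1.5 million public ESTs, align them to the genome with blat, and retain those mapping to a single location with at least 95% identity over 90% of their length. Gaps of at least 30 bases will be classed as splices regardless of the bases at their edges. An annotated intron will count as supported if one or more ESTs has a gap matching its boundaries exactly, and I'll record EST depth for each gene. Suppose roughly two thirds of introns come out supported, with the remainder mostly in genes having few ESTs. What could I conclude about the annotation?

Let's follow one intron from the plant to the table. Its gene must first be expressed in a tissue that someone sampled, and the transcript must then be cloned and read across that junction. ESTs pile up on abundant transcripts and near their ends, so even 1.5 million will miss rare messages and the middles of long ones. We would expect unsupported introns to cluster in genes with few ESTs, just as you describe.

Next we align the read. Poor sequence fails the identity filter, and reads from nearly identical duplicates can fail the uniqueness filter. Both losses remove evidence without contradicting a model. The 30-base minimum costs very little, since Arabidopsis introns are nearly all longer.

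Then blat places the gap. Where the placement is ambiguous it favours GT-AG, so could we lose introns with other ends? We could misplace some, even though your own rule accepts any edge bases. However, roughly 99% of Arabidopsis introns are GT-AG, so losing every exception would move the total by only about a percentage point. It cannot explain a missing third.

Finally we match the boundaries. A sequencing error is very unlikely to create a long gap at both annotated coordinates, so even one match is good evidence. Some of these ESTs probably helped build the models, however, so we should call this support rather than independent validation.

We can conclude that the annotation is well supported where transcripts have been sampled. The table could say: "Approximately two thirds of annotated introns are supported by at least one uniquely aligned EST matching both boundaries exactly. The remainder occur mainly in genes with low EST coverage, and lack of support does not imply misannotation." Two thirds is therefore a measure of available evidence rather than an accuracy rate, and it does not establish complete isoform structures.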